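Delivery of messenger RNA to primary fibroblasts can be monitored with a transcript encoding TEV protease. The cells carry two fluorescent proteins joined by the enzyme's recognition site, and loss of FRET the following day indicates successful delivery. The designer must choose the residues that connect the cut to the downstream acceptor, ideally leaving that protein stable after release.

Retain glycine immediately after the cut (P1′), and place a charged spacer of about ten residues before the acceptor. This favors both near-complete cleavage and acceptor survival. Without a spacer, the adjacent fold can leave most sites uncut overnight. Substituting methionine, though acceptable in vitro, can then virtually abolish cleavage, making successful delivery look like failure. Because few cellular contexts have been examined, validate each reporter by dividing corrected FRET efficiency with protease by that without. The quotient should approach zero at a modest dose.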